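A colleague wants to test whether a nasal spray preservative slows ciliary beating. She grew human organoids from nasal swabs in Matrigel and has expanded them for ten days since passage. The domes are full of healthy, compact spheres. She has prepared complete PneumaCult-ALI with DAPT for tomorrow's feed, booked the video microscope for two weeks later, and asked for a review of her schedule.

She should open the lumens first. Unlike lung organoids, nasal organoids mostly stay solid during expansion, probably leaving little room for their inward-facing cilia. She may have almost nothing to film.

Give them four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, refreshing halfway. Then feed complete PneumaCult-ALI plus 10 µM DAPT every other day, expecting beating 6–10 days later.

Results vary between laboratories, and effects on beat frequency are unknown. She should first check against directly switched wells, then prepare preservative and control cultures identically.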